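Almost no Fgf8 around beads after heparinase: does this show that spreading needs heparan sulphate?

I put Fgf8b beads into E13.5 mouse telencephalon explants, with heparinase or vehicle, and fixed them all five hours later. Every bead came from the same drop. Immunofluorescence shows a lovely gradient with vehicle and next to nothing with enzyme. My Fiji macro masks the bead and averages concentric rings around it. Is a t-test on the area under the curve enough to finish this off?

Best answer: Your macro discards the measurement you need first. In tissue stripped of heparan sulphate, a bead can lose around half its Fgf8 signal within a few hours while control beads stay bright. The surrounding gradient can start out stronger than control and then almost disappear, so an empty field at five hours doesn't show that protein never spread.

Add a thin measuring band just inside the bead's perimeter. If it saturates, reimage all groups at one shorter exposure. Then repeat the experiment with parallel fixations at one, two and five hours. Correct bead and ring values with blank beads, and use a single reference for scaling.

Run a treatment-by-time ANOVA on the bead values and inspect the confidence intervals. Compare your areas only at early times when the sources agree, and report any later depletion separately.

Don't just divide by final bead brightness, because the gradient also reflects earlier output. If the beads are depleted and you can't repeat the work, say that source and tissue effects cannot be separated.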